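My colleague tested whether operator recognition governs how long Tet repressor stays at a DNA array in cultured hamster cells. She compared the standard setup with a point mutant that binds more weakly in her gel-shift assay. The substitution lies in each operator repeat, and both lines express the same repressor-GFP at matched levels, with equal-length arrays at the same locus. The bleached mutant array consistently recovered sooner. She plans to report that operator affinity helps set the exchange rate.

The substitution is in the DNA, so the protein being watched is identical in both lines. That settles the usual worry about pairing a point mutant with a mobility measurement.

The worry arises when an amino acid is changed to remove one binding activity. The altered protein may assemble normally yet also lose its hold on a slow partner, such as RNA polymerase II. It then recovers faster, and the targeted activity wrongly gets the credit. In that design, one must compare endogenous partner per purified complex before interpreting the curves.

Here, none of the repressor's surfaces has been altered, and she has measured the weaker operator binding herself. A partner pull-down would compare the same protein with itself.

She should proceed with the ordinary analysis. For each cell, she should calculate (spot − background)/(reference − background), divide by the prebleach mean, and compare half-recovery times across independent sessions using the same bleach geometry. Consistently faster recovery at the weaker operator supports her conclusion as written.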